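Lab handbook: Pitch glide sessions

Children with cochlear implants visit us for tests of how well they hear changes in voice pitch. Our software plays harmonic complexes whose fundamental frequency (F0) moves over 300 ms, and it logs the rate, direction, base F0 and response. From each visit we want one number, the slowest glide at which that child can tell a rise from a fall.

An "up" or "down" response arises from both movement and overall height, even with F0 roved. Steep falls start high and can therefore sound "up".

1. Match ranges, so height cannot separate the sounds. Both directions span base to base × 2^(0.3 × rate), with each trial's base drawn from 100–150 Hz.
2. Present a random-direction reference, then its copy and reversal, shuffled. Ask which differed, so no label is needed. Use 300-ms gaps and only ±3 dB level rove, because odd loudness attracts choices.
3. Practice at 11 octaves/s to 16/20 correct, then shuffle doubling rates from 0.17 to 11, ten trials per rate and direction. Go this steep because thresholds average roughly 2.5. That figure is tentative, so rebracket individually.
4. Fit each direction with a log-rate Weibull. Use Gaussian priors (floor 50 ± 10%, lapses 0 ± 30%), because children often plateau early.
5. Report where the two fitted accuracies' z-scores sum to 0.77, since higher criteria approach the plateau. Without a crossing, record "unmeasurable".
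6. Plot directions separately, because pooling hides opposite base-F0 trends and failing steep falls.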